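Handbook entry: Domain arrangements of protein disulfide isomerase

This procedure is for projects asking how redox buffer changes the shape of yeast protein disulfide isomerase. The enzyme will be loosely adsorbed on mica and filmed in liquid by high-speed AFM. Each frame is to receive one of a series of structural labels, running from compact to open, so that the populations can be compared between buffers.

Do not simply accept the structure that correlates best with a raw frame. AFM collects lines in sequence, so a mobile molecule contributes several poses to one image. In simulations of a membrane protein complex, this more than halves exact-state accuracy, and a network trained on line-jittered images largely prevents the errors. For our enzyme, treat the failure as a risk. The settings below are starting values.

1. Fit a few hundred simulated images of known states, with and without jitter matched to your movies. Keep static fitting if the distinctions you need survive, because the alternative costs over a month of cluster time plus days on GPUs.
2. Otherwise, simulate the transition by all-atom molecular dynamics and cluster the snapshots. The clusters define your labels.
3. Render 36×36 images at 0.8 nm/pixel. To cover unknown tips and poses, use tip radii of 1–3 nm, half-angles of 5–30°, tilts within ±20°, any in-plane rotation and ±3-pixel shifts.
4. Make noisy copies by displacing each line from the initial pose, with Gaussian standard deviations of 0.9 nm, 2.5° tilt and 5° rotation, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm white noise. Widen the caps as needed to cover your distortion, since accuracy drops sharply far beyond them.
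5. Train a vision-transformer autoencoder for 20 epochs on 6.4 million min–max-scaled clean/noisy pairs. Minimize 100 × mean squared error plus classification cross-entropy, so that it learns both to denoise and to label.
6. Check it on held-out trajectories and real samples in two known states, because this is a new system.
7. Subtract stage height, center and crop your frames so that they resemble the training images, then classify and denoise them.
8. Fit the assigned cluster center to each denoised image in 5° steps for a workable orientation, whose accuracy is unmeasured. Compare the buffers using the classifier's labels.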